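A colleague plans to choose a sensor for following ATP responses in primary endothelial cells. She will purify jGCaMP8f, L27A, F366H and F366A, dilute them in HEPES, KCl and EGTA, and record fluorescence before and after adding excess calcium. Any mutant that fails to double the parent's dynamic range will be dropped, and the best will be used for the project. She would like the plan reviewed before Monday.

Screening in plain EGTA buffer is customary, but it omits the magnesium found in cytosol, and that could make her cutoff reject a useful mutant. In 2 mM MgCl₂, calcium-free jGCaMP8f gets brighter while its saturated signal stays put, costing about three quarters of its range. L27A suffers similarly, whereas F366H and F366A lose far less. The order barely moves, but the margins widen, and her cutoff depends on margins.

I would revise the plan as follows.

1. Put magnesium in the buffer, which is the essential change. Use 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂, at pH 7.5 and 20°C.
2. Match all four proteins at one concentration between 0.5 and 1 μM.
3. Read fluorescence, add saturating CaCl₂ with pH held constant, and read again.
4. Divide the second value by the first, and shortlist on that range. Weigh saturated brightness too, as F366H gives less than half the parent's signal.
5. Image the finalists in her endothelial cells beside jGCaMP8f and GCaMP6f. Use ATP and 2–10 μM ionomycin, allowing that some cells will not respond to ionomycin.

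She needs the last step because even ranges measured with magnesium overpredict F366H's benefit in HUVEC. There she should expect roughly a twofold advantage with ATP and little with ionomycin. GCaMP6f responds more strongly than F366H in those cells despite its smaller range in magnesium.

Her write-up should not credit a cellular gain to lower magnesium sensitivity, since calcium affinity, resting activation or pH sensitivity could be responsible instead. Nor is the size of the magnesium effect established at 37°C, pH 7.2 or cytosolic free levels of 0.5–1 mM.

I recommend going ahead with magnesium in the screen and adopting whichever sensor performs best in her cells.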